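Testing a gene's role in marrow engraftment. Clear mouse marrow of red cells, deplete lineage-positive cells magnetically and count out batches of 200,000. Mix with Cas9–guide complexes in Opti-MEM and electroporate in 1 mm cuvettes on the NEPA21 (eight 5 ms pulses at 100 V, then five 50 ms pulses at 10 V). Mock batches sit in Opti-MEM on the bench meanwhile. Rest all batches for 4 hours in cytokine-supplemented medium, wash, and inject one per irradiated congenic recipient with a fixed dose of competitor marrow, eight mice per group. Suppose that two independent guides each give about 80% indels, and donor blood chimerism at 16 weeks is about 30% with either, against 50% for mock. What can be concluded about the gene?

I want to list what separates the edited batches from the mock ones. They have lost the gene, but they have also been pulsed, loaded with Cas9 and had their DNA cut, while the mock cells only sat on the bench. The batches were counted before all this, so anything lost afterwards comes straight out of the transplanted dose.

How much loss would explain the result? Against a fixed competitor, 50% chimerism is a donor-to-competitor ratio of 1, and 30% is a ratio of 0.43. The edited grafts therefore have about 43% of the mock repopulating activity, and losing a little over half the functional stem cells would account for everything. Eight 5 ms pulses at 100 V across 1 mm, or 1 kV/cm, are a substantial insult to primary marrow cells. As a rough estimate, death and incomplete recovery from the cuvette could cost 30 to 60%. Double-strand breaks can further reduce the survivors' engraftment through the p53 response. That is the same size as the effect I am trying to interpret.

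Do two guides rescue the argument? Their agreement makes a guide-specific off-target effect unlikely, but both share the pulses and the cutting, so procedural damage would also give matching results. The 80% indels show that editing worked without showing that it caused the deficit. Recounting live cells at four hours would help only partly, because some damaged cells die later or engraft poorly.

I can't conclude that the gene is needed for engraftment, since a completely dispensable gene could give 30% against 50% here. I would repeat this with identically electroporated cells carrying a guide that cuts a neutral locus such as Rosa26, injecting equal viable numbers. Meanwhile, I would sequence sorted donor cells at 16 weeks. Frameshift alleles falling well below their input frequency would support a role, whereas unchanged frequencies would point to procedural damage.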